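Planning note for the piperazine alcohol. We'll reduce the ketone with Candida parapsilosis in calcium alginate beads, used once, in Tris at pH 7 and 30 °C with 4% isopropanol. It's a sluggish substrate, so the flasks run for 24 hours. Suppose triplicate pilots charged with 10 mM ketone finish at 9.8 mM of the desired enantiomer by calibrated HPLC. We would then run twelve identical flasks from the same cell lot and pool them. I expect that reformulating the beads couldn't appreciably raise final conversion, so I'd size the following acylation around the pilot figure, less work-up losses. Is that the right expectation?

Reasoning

Where could the ketone have ended up? It could remain unreacted, stay in the beads or cells, form a side product, or become the wrong enantiomer. Yet 9.8 of the original 10 mM appears as the desired alcohol. All those other fates together account for only about 2%.

Could different beads recover much? Smaller or more porous beads might speed diffusion and reach the endpoint sooner. They cannot make more alcohol than there was ketone. The most they could add at 24 hours is about 0.2 mM, which is probably close to the assay error.

Might the pilot figure be misleadingly high? Evaporation could concentrate the liquid, but I expect little in a normally closed flask over one day at 30 °C. Water carried in with the beads would tend to dilute the product. Binding of the protonated piperazine to alginate would also lower the reading. Neither of those would fake a high yield. The calibrated assay measures the desired enantiomer itself, so disappearing ketone is not being mistaken for product.

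Will the twelve flasks behave like the pilots? They are identical and use the same cell lot, so mixing, aeration and catalyst loading stay the same. The beads are used once, which removes decay over repeated cycles. Tris does not strip calcium from alginate as phosphate can. Isopropanol at 4% is roughly half a mole per litre, a large excess for cofactor recycling. Any harm it does to the cells is already included in the pilot result.

What about pooling and isolation? Some amino alcohol may stay in the water or the discarded beads, but those are the work-up losses you already plan to subtract.

Yes, I am confident your expectation is right if the pilots finish as described. Keep the beads as they are and size the acylation from 9.8 mM times the pooled volume, less those losses.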